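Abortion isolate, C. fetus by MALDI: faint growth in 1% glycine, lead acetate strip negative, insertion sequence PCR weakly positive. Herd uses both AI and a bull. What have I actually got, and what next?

You have C. fetus with the subspecies unresolved. I lean towards subspecies venerealis, because subspecies fetus is usually sulfide positive and faint glycine growth can be inoculum carryover. However, a pure venerealis culture should give a strong insertion sequence PCR, so poor DNA, primer mismatch, contamination, a mixed culture or a cross-reaction in subspecies fetus remain possible. MALDI won't separate them.

Purify from several single colonies and freeze stocks. Repeat the glycine test with a light, standardised inoculum, a glycine-free plate and controls of both subspecies. Repeat the strip in cysteine medium for five days, since slow intermedius can still be negative at 72 hours, and accept a negative only with good growth. Run the PCR on fresh DNA, neat and diluted 1:10, ideally with primers for the ISC2 region of ISCfe1, alongside a species target such as nahE.

Strong nahE and ISCfe1 results support venerealis, and outweigh glycine, which can mislabel either subspecies. A positive strip would then make it intermedius, and a day five negative presumptive biovar venerealis, to be checked by L-cysteine transporter PCR. Clear glycine growth with a negative insertion sequence PCR supports subspecies fetus, usually a sporadic abortion. If results remain unclear, send it to a reference laboratory for genome sequencing.

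Meanwhile, report "C. fetus, subspecies pending, venerealis not excluded" and ring the vet today. The bull is the likelier venereal source, so rest him and test preputial samples, ideally three at weekly intervals, plus vaginal mucus from aborted or returning cows. Continue AI with certified semen, review breeding records and check local notification rules.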